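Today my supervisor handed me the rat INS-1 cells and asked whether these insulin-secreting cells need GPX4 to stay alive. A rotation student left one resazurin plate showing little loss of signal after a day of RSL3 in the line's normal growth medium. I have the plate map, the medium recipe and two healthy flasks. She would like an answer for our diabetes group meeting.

The recipe lists β-mercaptoethanol, so I cannot call this resistance yet. Although RSL3 hits GPX4 downstream of cysteine supply, that thiol can still hide its lethality. Not every lab sees this, so I need to check our cells.

I'll plate one flask evenly, exchange the medium completely, and run 24-hour RSL3 curves with and without the additive, making drug dilutions in the corresponding medium. Each curve gets its own blanks and vehicle controls. If those controls tolerate withdrawal, I'll judge sensitivity without β-mercaptoethanol and test any killing for rescue with 1 µM ferrostatin-1.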